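Why should a smooth free energy curve come out jagged? If the noise in its fit is fixed at the simulation's sampling error, nothing allows for imperfections in the model. The fit accounts for those instead by inventing fine detail.

A dengue model taken to another hospital may likewise overstate local prevalence. Several estimation methods require blood measurements among cases, and among non-cases, to be unchanged between sites, so other differences probably emerge as extra disease. In each example, rigidity in one place produces distortion in another.

**Worked case**

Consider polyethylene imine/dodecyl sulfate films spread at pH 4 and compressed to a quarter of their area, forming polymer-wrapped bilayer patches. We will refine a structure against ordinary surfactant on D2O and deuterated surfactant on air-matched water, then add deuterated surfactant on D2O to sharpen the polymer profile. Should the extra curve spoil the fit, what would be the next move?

The procedure holds a structure constant across samples, leaving real differences nowhere proper to go. The films correspond to the hospitals, and a contorted bound-polymer layer to the jagged curve. Adjusting that layer further might improve the match while understating how much polymer the monolayer carries.

Experience, rather than analogy, identifies the constraint to release. Coverage fitted near 40% in the first two contrasts can be undetectable in the third, although the mechanism is unproven. There, the bilayer nearly matches D2O, so removing it alone changes little. Its attached polymer must go too.

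Simulate that monolayer-only case, keeping the bound polymer. Then share the monolayer parameters and extended-layer thicknesses, and fit both extended volume fractions for each contrast, allowing zero. If this clearly improves on full sharing, report coverage by composition, describing zero as no structures resolved.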